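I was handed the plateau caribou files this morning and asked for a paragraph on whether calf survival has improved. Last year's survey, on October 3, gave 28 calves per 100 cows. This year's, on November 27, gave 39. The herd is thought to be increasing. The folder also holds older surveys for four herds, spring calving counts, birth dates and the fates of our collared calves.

A calf:cow ratio describes only the animals found, and it can go up through autumn while calves are dying. Mothers may simply join the big, obvious groups last. That mechanism is untested and the pattern comes from one region, but I can't treat the 11-calf gain as a minimum. With dates 55 days apart, a slope of just 0.2 per day would erase it.

First I'll plot the old survey dates against year. If they crept steadily later, I may be unable to separate the two. Otherwise I'll fit ratio = intercept + b × day of year + c × year, with a random intercept per herd, keeping growth and decline periods apart.

Next I'll take October 3 as my reference, provided the old surveys cover it. This year's ratio becomes 39 − 55b. The step that matters most is repeating that at both confidence limits of b, even if it is nonsignificant, and including both flights' sampling error. If zero difference remains plausible, I'll write that a change in survival is not established.

Should the history prove unusable, I'll try scenarios from a slight drop to a monthly rise of around ten calves per 100 cows, which is plausible for a growing herd. That would swallow the whole gain.

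For survival itself, I'll divide adjusted calves per cow by each spring's proportion of cows pregnant or with calves. This assumes hardly any cows died, and it will run low if the spring crew missed barren cows.

Last come the collars. Catching mostly early calves flatters survival, so I'll fit a Cox model with collaring date standing in for birth date, predict survival to October 3 for each birth date, and weight by the herd's birth distribution. I expect only partial agreement, with collars possibly higher. I'll also ask that future flights keep to one week.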